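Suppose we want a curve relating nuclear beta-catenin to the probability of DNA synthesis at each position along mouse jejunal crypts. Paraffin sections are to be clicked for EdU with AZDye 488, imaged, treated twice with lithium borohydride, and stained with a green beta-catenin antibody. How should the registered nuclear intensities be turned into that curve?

A curve fitted directly would overstate how much beta-catenin rises with DNA synthesis, because EdU would contribute to both axes.

To see why, write the second green image of a nucleus as G = B + M + R. Here B is background, M is antibody fluorescence, and R is the EdU fluorescence remaining at those settings. Taking G − B as beta-catenin assumes that R is zero. Yet in mouse intestinal paraffin sections, this clicked dye keeps shining after two borohydride treatments.

Now compare group means, assuming equal backgrounds. The difference in G between EdU-positive and EdU-negative nuclei equals the true difference in M plus the mean R of the positive nuclei. An association therefore appears even if beta-catenin is identical in both groups. Subtracting a common background cannot remove it.

R must be absent when M is measured, which requires either another channel or imaging before the click. With this green antibody, image beta-catenin, bleach in 1 mg/mL lithium borohydride for 15 minutes, confirm the loss of signal, and then click EdU. Fit the curve to images acquired in that order.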